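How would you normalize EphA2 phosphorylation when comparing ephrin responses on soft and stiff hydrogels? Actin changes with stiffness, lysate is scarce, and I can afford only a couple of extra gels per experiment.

I'd normalize phospho-EphA2 to total EphA2 on the same membrane, and check loading with a total protein stain instead of actin.

- Use two-colour fluorescence with antibodies from different hosts, which avoids stripping and extra gels.
- Probe pY588 for the ephrin response, since pS897 mainly reports ligand-independent signalling.
- Include an Fc control at each stiffness, and run soft and stiff samples together. Report basal and stimulated ratios, because faint baselines make fold changes noisy.
- Plot total EphA2 against the stain too, as stiffness may change expression. Stimulating for just 5 to 15 minutes limits degradation.

Spend one extra gel on a dilution series of pooled lysate to establish the linear range. To concentrate samples, invert each hydrogel onto a drop of SDS lysis buffer with phosphatase inhibitors.

Ephrin reaches only surface EphA2, which might shift with stiffness even if totals match. Check one unstimulated hydrogel per stiffness by staining without permeabilization. If surface levels differ, also report phosphorylation per surface receptor.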